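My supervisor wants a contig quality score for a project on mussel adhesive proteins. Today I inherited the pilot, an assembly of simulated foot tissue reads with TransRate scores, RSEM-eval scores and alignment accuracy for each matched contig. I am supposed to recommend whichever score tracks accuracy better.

I must run both Spearman correlations with and without the bottom-scored contigs, and show the results together. Accurate contigs can lose all their reads to longer ones containing them, and the resulting heap of low scores can reverse which tool looks better. For the second run, I will exclude from both tools any contig at TransRate's minimum or with an RSEM-eval impact of zero or less, after checking read counts and containment. That exclusion depends on the scores, so the full run stays in. I will name a winner only if both runs agree.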